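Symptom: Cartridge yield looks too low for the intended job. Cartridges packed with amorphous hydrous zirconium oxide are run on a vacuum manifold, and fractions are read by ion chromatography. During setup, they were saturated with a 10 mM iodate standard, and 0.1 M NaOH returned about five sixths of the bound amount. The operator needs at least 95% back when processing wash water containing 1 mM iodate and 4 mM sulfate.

The usual first move is to try stronger alkali or apply a correction factor. Before doing either, change the loading solution. The amount that resists elution depends on how the oxide was loaded. Strong, pure iodate leaves a residue, while weaker iodate accompanied by sulfate usually leaves almost none. Neither the percentage lost nor the loss per gram transfers from your standard. Sulfate may block the sites that hold iodate irreversibly, although this is unproven.

Check: Draw actual wash water through a fresh cartridge until outlet and inlet iodate settle at the same concentration. For each fraction, multiply inlet minus outlet concentration by volume, then add the products, including negative ones. Rinse briefly and elute with 0.1 M NaOH until release is negligible. Divide the amount eluted by that sum, and verify any deficit by analyzing the packing for iodine.

Remedy: Qualify the cartridges on this feed over several cycles, listing the first separately because it may run low. Between cycles, rinse and pass 0.1 M HCl until outlet and inlet pH agree. Expect lower capacity with nearly complete release.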